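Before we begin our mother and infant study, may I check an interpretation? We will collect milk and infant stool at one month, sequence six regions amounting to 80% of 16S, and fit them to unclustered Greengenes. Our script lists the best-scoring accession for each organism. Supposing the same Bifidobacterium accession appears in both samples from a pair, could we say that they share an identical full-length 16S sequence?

The step I would question is going from agreement in the observed parts to agreement in the whole. Where many known variants are nearly alike, several often fit the same observations perfectly. A procedure that returns one winner conceals the tie, and may return that same winner for things that really differ.

In your study, mother and infant could carry sequences that differ in the unread 20%, and both would receive whichever accession the script happens to favour. You would overestimate sharing. Agreement over six regions is much stronger evidence than agreement over one, but it does not establish identity.

Such ties are the majority case. With perfect reads, only some 40% of unclustered Greengenes sequences are unique across six regions, while V4 manages 21%. Extract your sequenced positions from the entire database by in silico PCR, gather the entries that are identical in every region, and have the script print the whole group. If your accession has companions, say that the pair shares a member of that group. If it stands alone, say that both samples match one known reference at the bases read. To claim identical full-length genes, sequence the full gene from both samples.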